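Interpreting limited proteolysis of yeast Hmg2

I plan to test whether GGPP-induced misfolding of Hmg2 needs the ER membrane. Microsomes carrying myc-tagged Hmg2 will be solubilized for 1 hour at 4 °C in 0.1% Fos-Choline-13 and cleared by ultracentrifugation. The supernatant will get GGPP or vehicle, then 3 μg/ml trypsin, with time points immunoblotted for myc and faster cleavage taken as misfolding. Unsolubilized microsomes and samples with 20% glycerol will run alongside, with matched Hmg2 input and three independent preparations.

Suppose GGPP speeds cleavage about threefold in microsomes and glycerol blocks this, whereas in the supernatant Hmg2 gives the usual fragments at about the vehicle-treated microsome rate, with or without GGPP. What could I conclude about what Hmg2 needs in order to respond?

The microsome samples show a GGPP response that a chemical chaperone blocks, as expected for misfolding. The usual fragments and cleavage rate in the supernatant suggest that solubilized Hmg2 is not grossly unfolded and that trypsin still works. Neither shows that it can still sense GGPP.

Solubilization both removes the bilayer and adds a particular detergent. Fos-Choline-13 is fairly harsh, and 0.1% is roughly three to four times its critical micelle concentration. It could separate Hmg2 subunits, strip bound lipids, occupy the binding site or draw GGPP into micelles. Any of these could abolish the response while leaving the basal digest unchanged, and none of your controls distinguishes them from a need for the membrane.

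Repeat the experiment in milder detergents, such as digitonin or GDN, with a GGPP titration. A response in any cleared supernatant would show that an intact bilayer is dispensable. For now, you could conclude only that Hmg2 does not respond under these Fos-Choline-13 conditions, and whether it needs the membrane remains open.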